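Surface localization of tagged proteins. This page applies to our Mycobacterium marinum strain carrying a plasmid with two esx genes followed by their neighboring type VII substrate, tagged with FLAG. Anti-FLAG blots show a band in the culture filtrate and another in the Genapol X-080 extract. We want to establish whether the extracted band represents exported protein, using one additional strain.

1. Remove both plasmid esx genes, leaving the substrate and its expression signals intact. This can eliminate both bands, whereas a secretion motif mutation may eliminate only the filtrate band.
2. Run cells, filtrate, extract and extracted pellet from both strains, because an empty filtrate cannot validate a surface control.
3. Probe a cytosolic marker to detect lysis, and PE_PGRS proteins to confirm extraction and general export.
4. Accept the strain only if substrate is readily detected in cells but absent from filtrate and extract, since support for this design is limited.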